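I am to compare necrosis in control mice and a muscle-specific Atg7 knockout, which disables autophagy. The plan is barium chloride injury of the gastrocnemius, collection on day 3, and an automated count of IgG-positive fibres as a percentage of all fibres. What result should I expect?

Smaller mutant fibres would distort a raw stained area, but I am counting proportions of fibres. What bothers me is letting one marker define a population in a new physiological state, where other cells may pick it up. Worm researchers meet this with the "neuronal" rab-3 promoter, which can become active in the ageing gut, so neurons risk getting credit for intestinal effects.

My extra population would be fibres that are permeable but alive, and they would push the knockout's apparent necrosis too high. After cardiotoxin, muscle with attenuated autophagy can show IgG uptake and internal dystrophin over most of a section, in fibres that apparently survive. My gene and injury differ, so I can only suspect it here.

I'll image whole sections and put positive fibres with normal size and shape, peripheral nuclei and no nearby infiltrate in a separate, leaky class. I'll also request day 6 animals, to see whether that territory contains full-sized, IgG-negative fibres or small, centrally nucleated replacements.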